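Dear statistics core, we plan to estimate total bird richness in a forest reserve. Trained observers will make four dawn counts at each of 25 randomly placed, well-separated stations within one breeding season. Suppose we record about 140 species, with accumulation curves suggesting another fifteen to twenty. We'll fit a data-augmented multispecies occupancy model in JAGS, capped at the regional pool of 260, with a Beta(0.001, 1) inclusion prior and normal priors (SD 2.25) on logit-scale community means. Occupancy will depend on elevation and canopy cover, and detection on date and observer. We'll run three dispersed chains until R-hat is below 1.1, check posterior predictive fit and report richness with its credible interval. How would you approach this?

The information about unseen birds comes from the birds we barely saw. The model learns how occupancy and detection vary among recorded species, then estimates how many similar species could have escaped all 100 counts. So we should consider whether anything besides missed birds could produce that extra richness.

One candidate is the augmentation itself, since we add 120 all-zero histories to 140 observed species. But Beta(0.001, 1) approximates a prior proportional to one over richness, which discourages drift towards the ceiling. If almost nothing had been missed, we would expect few species recorded only once or twice, and a posterior close to 140. Could that prior instead hide real species? It gives 160 roughly seven-eighths of the weight it gives 140, which is a mild pull. The cap is also about 100 above our expected answer and has a biological basis, so truncation is unlikely to matter.

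The priors on community means could mislead if they piled probability near zero, making invisible species easy to invent. An SD of 2.25 on the logit scale is broad without doing that severely. Four visits help separate absence from nondetection, date and observer cover the obvious changes in detectability, and spacing limits hearing the same bird at two stations. A single breeding season makes closure reasonable, although for wide-ranging birds occupancy will mean use of a station.

We could still miss species confined to tiny habitat patches or never active at dawn. Random placement supports extrapolation across the reserve, but no model recovers birds the survey cannot detect. That is an ordinary limit of this estimate, while serious misfit among recorded species is what the predictive checks address.

I am fairly confident that none of these risks undermines the design. We should go ahead as planned and report richness with its credible interval.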